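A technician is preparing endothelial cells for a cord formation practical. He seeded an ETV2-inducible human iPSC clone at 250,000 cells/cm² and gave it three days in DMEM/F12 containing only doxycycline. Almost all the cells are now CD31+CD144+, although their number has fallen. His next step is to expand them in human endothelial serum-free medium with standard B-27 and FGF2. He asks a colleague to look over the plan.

**1. When does an insulin-containing supplement such as B-27 threaten purity?**

The risk comes during ETV2 induction, while stem cells are still converting. Insulin can lower the endothelial fraction at that stage, and a medium such as LaSR can leave most cells unconverted. That is the reason to induce a nearly confluent culture in unsupplemented DMEM/F12 and put up with losing cells.

**2. Does that give him a reason to change his plan?**

It does not. His induction was free of insulin and is already complete. Standard B-27 is acceptable during expansion, and continuing to withhold supplements would only hold back the recovery in numbers.

**3. What should he do now, and how should he check it?**

He should replate on collagen IV at about 30,000 cells/cm² in his chosen medium, with 2% B-27 and 20 ng/mL FGF2. By day 5, he can expect high purity and a few endothelial cells per stem cell seeded. Outcomes are not uniform among labs, so he should recount and repeat the staining before the class.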